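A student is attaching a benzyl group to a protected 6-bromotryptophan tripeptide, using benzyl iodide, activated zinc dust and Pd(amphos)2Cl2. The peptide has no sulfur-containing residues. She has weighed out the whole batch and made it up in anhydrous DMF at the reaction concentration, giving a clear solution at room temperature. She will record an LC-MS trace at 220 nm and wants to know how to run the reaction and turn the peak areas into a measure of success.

Each peptide molecule has three main fates. It couples, stays as bromide, or has its bromine replaced by hydrogen. Call the corresponding peak areas P, B and D, identifying D by a mass 78 Da below the bromine-79 substrate. If their absorbances are similar, the product fraction is P/(P + B + D). Conversion is (P + D)/(P + B + D), so it exceeds the product fraction whenever bromine is simply lost.

Coupling needs dissolved peptide. When a hydrophobic peptide dissolves poorly in DMF, P tends to stay small while B and D are large, and a minority share of DMSO is then useful. This tripeptide already gives a clear solution at the reaction concentration, so that cause is absent and neat DMF is the right choice.

She should degas the solution with argon for 30 minutes and add it to 4.4 equivalents of zinc, 10 mol% catalyst and four equivalents of iodide in DMF. After 24–48 hours of vigorous stirring under argon at 40 °C, a product fraction of 0.8–0.9 indicates a good run.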